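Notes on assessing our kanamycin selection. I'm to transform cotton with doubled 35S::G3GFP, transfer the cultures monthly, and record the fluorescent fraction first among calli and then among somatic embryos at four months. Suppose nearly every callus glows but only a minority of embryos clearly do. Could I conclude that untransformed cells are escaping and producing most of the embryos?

That inference needs a positive to be equally recognisable on both sides of a developmental change. Yet a visible marker may weaken as cells differentiate while its gene stays put. I'd then be recording transgenic embryos as escapes, and might raise the kanamycin and lose regenerants for nothing.

With G3GFP I should expect this difficulty. It looks much like sfGFP and Clover in cotton callus, then goes pale in embryos while they keep shining from the same vector. Why is an open question, but their brightness shows that doubled 35S can work well at that age. So the result would make me doubt the variant before the selection.

I'll run sfGFP in parallel, several independent lines per construct, and compare callus and stage-matched embryos at one exposure with empty-vector background removed. Dim embryos will get PCR and a western blot, and only those lacking the transgene will count as escapes.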